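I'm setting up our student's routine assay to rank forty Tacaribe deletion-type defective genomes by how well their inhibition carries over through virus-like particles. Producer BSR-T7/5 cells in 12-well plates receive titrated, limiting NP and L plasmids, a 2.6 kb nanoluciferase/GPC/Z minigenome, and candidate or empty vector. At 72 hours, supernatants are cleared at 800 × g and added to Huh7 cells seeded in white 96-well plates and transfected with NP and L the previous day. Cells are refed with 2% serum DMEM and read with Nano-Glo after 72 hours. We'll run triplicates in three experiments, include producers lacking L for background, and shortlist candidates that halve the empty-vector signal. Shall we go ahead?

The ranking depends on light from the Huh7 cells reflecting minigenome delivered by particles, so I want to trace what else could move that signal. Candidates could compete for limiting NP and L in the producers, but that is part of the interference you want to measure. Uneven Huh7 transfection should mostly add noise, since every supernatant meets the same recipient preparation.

But does that preparation let inhibition show? You keep NP and L limiting in producers because defective genomes probably act by competing for them. The Huh7 cells get their own supply a day ahead, with no titration described. If that supply is plentiful, a defective genome arriving with the minigenome may no longer deprive it of anything. Even reduced minigenome delivery could be obscured if 72 hours of amplification brings different inputs toward the same ceiling. Real inhibitors could then reproducibly miss your twofold cutoff, and the background control would give no warning.

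Particles carry their own NP and L, and nanoluciferase is bright, so the helpers may be unnecessary. I would make untransfected Huh7 cells the primary readout. Before screening all forty, split empty-vector and a few candidate supernatants between untransfected and helper-transfected cells to see whether masking occurs. Go ahead once the untransfected empty-vector signal clearly exceeds the no-L background and falls when the supernatant is diluted.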